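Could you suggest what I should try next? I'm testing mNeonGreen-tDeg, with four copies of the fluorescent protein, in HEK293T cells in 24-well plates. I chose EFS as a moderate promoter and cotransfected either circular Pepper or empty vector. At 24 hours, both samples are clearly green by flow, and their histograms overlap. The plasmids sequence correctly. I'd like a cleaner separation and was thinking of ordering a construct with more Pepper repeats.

Hold that order and change the reporter's promoter. Extra Pepper cannot darken your empty-vector sample. That sample stays dark only over a limited range of expression, and EFS can exceed it, apparently supplying protein faster than the cells remove it. About twofold separation is what I would expect.

Clone the same insert behind UbC and miniCMV. Run them beside EFS at 24 hours, each with Pepper or empty vector, holding Pepper expression comparable. For each promoter, divide the Pepper sample's mean by the empty-vector mean, and say whether you subtracted autofluorescence, which boosts the ratio.

UbC is my first choice, at around tenfold. miniCMV should also be nearly dark, but its lower output gives nearer sixfold. Those figures have a thin basis, so keep whichever gives you the best ratio with a dark control and enough signal.

If background persists, compare with an untagged reporter under the same promoter, expecting the tag to cut fluorescence by about 90%, and check transcript levels by qRT-PCR. Reducing EFS DNA might work, but you would have to test it.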